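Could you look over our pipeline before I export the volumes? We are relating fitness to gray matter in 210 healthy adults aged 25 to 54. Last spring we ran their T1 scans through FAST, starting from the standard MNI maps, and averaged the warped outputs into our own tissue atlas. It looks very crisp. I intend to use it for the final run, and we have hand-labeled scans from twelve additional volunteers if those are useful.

Rebuild the atlas from segmentations made without any priors. Even as a starting point, MNI priors can tilt FAST toward white matter at the expense of gray. Your spring outputs would share that tilt, so their average can be crisp and still biased.

Split the sample into 25–34, 35–44 and 45–54. Rerun FAST on the bias-corrected, extracted brains in native space, omitting `-a`, `-A` and `-P`, and inspect for recurring mistakes. For each band, match gray matter intensities, align rigidly to MNI, and repeat nonlinear registration and averaging until the template settles. Carry the new partial volume maps into it and average by tissue.

For the final run, register the appropriate maps to each person, passing them with `-A` and the transform with `-a`. Include `-P`, since otherwise they only initialize the fit and age matching may bring no benefit.

Use your twelve labeled scans to compare Dice overlap and signed volume errors against prior-free and MNI-seeded runs. Expect to beat the prior-free run for gray matter, though not necessarily for white.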